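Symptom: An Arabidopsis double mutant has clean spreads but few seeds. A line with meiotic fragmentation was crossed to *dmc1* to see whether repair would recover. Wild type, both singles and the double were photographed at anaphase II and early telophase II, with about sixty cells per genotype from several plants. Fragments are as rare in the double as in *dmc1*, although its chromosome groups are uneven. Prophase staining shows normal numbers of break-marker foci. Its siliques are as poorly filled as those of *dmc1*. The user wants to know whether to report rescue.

**Diagnosis:** The straightforward reading is sound, and these observations support restored repair.

Clean spreads can deceive when they come from meiosis I or metaphase II. Sister chromatids are still joined at those stages, and cohesion probably holds broken pieces in place. The cells here were photographed after the sisters had separated, so that source of concealment is gone. Analyse the existing images in the ordinary way.

**Action:**

1. Code the images and record fragments and chromatin bridges for every cell. Keep the number of fragments as well as their presence, since this distinguishes slight damage from severe damage.
2. Count uneven groups of whole chromatids as missegregation. Without DMC1, univalents move randomly at the first division, so unequal products are expected even when every break has been mended.
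3. Divide fragmented cells by cells scored for each plant. Compare the double with both singles, treating plants as replicates. The original mutant shows that your preparations reveal fragments, and *dmc1* supplies the baseline for rescue.
4. Include the focus counts in the report. Chromosomes would also stay whole if breaks never formed, and the prophase staining addresses that alternative.
5. Tabulate seeds per silique against *dmc1*. Repair does not bring back crossovers in this background, so matching the low fertility of *dmc1* is the expected outcome of full rescue. Wild-type seed set is the wrong target.

**Resolution:** Report that removing DMC1 restores break repair in this mutant, to the extent that chromosome spreads can detect it. Attribute the poor seed set and uneven groups to random segregation. There is no reason to collect another stage or to apply a discount for unseen damage. If you later want to know whether the rescue depends on recombination, remove RAD51 or XRCC3 as a separate experiment.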